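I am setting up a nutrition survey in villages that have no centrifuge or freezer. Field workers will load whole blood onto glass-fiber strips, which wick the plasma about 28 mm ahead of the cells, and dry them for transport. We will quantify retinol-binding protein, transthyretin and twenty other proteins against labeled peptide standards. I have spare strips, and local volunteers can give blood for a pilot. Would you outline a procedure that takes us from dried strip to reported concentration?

Your biggest decision is where to cut. Plasma that looks uniform can yield almost twice as much protein per area in its first 5 mm as it does farther along. Sampling only there could nearly double an estimate, and including it in a long piece could add about a fifth.

1. Begin the pilot by loading three strips each from two or more volunteers, at the field blood volume. Slice them every 5 mm from the red-cell boundary and compare recovery per area without normalizing. Locate the point where the steep fall becomes a shallow one.

2. Unless your profile says otherwise, leave out the first 5 mm and extract the next 15 mm as one full-width piece. Expect yield to drop by around a quarter along it, which is why fixed cuts are better than punches.

3. Calculate plasma volume as piece area × calibration factor, and divide each measured amount by that volume. Determine the factor for this window using liquid plasma from the same draws.

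4. For each strip, plot every protein's relative deviation from its replicate mean. When the whole panel sits high or low, apply normalized response = response × (mean total protein across replicate strips / this strip's total protein). Archive the raw responses too. Scaling different people to one total would erase real differences, which may matter in a nutrition survey.

5. Require a coefficient of variation under 20% for every target, and examine its strip-to-liquid ratio in several volunteers. Excellent overall correlation can conceal twofold errors in individual proteins. Red-cell proteins such as hemoglobin tend to read high, while hydrophilic and nucleic-acid-binding proteins may be under-recovered.

This window has had little testing, and the gradient's cause is unknown. It supports consistency without guaranteeing accuracy. Repeat the profile if you change the membrane or blood volume, get shorter plasma zones, or expect unusual hematocrits, as you would with anemic participants.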